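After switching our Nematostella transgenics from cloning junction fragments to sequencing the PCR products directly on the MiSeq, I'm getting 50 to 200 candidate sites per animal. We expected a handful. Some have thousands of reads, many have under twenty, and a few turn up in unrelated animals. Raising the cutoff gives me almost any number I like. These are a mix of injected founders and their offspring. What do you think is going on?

You are probably seeing a few inherited insertions plus things that cloning rarely sampled.

1. Founders are mosaic, so many weak sites may be real but somatic. Analyse offspring separately.
2. Mispriming and ligation chimeras create false sites. Require the construct sequence beyond your primer, then uniquely mapping flank, and remove vector reads.
3. Sites shared by unrelated animals suggest cross-contamination or index misassignment if strong in one sample, and endogenous mispriming if present in wild type. Use unique dual indexes and separate pre-PCR work.

No read cutoff will separate these, and junctions amplify so unequally that an inherited insertion can be among your weakest sites. Rerun one founder and several offspring as duplicate libraries from separate pieces of tissue, alongside wild-type and water controls, starving animals first to clear food DNA. Keep sites that replicate above background in offspring and are absent from controls, even if weak or seen from only one end, then confirm by locus-specific PCR and segregation.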